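A smooth calibration curve seems to vouch for a voltage-sensitive dye, but it doesn't. If the calibration voltages are calculated from overstated sodium and chloride permeabilities, their span shrinks, the dye looks too sensitive, and later responses are underestimated.

Likewise, methods that estimate dengue prevalence without confirmed diagnoses often assume that cases, and non-cases, have the same blood counts at every site. Their estimates can run high, probably because other local differences get counted as disease. In both, the adjustable number pays for a rigid assumption.

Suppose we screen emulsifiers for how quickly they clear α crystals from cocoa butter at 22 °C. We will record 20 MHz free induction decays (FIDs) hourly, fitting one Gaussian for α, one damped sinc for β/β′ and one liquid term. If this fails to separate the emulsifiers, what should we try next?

Here too, something uncertain is imposed, so its error can surface in whatever stays adjustable. The single sinc corresponds to the permeabilities or blood counts, and α to the sensitivity or prevalence. The Gaussian probably collects β/β′ signal that the sinc misses, so an effective emulsifier could look useless.

One function per phase can assign up to about 30% of the signal to absent α. Change the measurement and the fit:

1. Record 100 µs of FID, then a CPMG echo train covering the liquid decay.
2. Fit non-negative distributions, restricting α Gaussians to 11–13 µs.
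3. Give β/β′ damped sincs (0.145–0.190 rad/µs) plus exponentials (17–45 µs).
4. Add semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s) exponentials.
5. Sum each class, and confirm representative samples by diffraction.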